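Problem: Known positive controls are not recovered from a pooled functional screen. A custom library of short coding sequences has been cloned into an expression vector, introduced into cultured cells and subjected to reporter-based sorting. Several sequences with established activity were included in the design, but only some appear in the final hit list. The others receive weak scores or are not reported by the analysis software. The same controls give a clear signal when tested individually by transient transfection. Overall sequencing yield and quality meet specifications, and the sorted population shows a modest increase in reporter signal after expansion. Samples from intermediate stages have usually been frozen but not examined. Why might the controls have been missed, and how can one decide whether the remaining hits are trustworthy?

The likeliest explanation is that the controls were lost or became too rare somewhere between synthesis and sorting. Unreported controls suggest absence or a count filter, while weak scores suggest too few cells or poor enrichment. Good sequencing quality says nothing about representation, so treat the hits as provisional.

First, search the raw reads for each control. If it is well represented but unreported, check the reference file, trimming and count thresholds. Then sequence the frozen samples: amplified insert, plasmid pool, unsorted cells, and sorted cells before and after expansion. The stage where each control drops tells you what to fix.

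Loss in the insert or plasmid points to synthesis, PCR bias, internal cloning sites, too few transformants or uneven cloning, and calls for rebuilding with at least 100 colonies per member. Cloning can skew even a balanced pool of equal-length inserts, so judge representation from the plasmid pool, including after a rebuild. Random loss in cells indicates a bottleneck, so maintain 500 to 1,000 cells per member through delivery and sorting, and use enough genomic DNA to preserve that coverage. Reproducible loss during growth suggests toxicity, which inducible expression and harvesting straight after sorting can reduce.

If controls are abundant but fail to enrich, suspect the assay. Transient transfection gives much higher expression than a single integrated copy, so retest them individually under screen conditions. If they fail, try a stronger promoter or more sensitive reporter. If they work, suspect loose gates or multiple constructs per cell, and use tighter or repeated sorting and, for lentivirus, an MOI of about 0.3. The modest reporter increase would fit either weak activity or an impure sort.

Missed controls show that the screen has false negatives, but the hits may still be real. Trust those with good input counts, enrichment in independent replicates and clear separation from negative controls. Retest 10 to 20 across the score range individually, under screen conditions. If most validate, keep the list as an incomplete one. If few do, repeat the screen after a small pilot with positives spiked into negatives at 1:1,000.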